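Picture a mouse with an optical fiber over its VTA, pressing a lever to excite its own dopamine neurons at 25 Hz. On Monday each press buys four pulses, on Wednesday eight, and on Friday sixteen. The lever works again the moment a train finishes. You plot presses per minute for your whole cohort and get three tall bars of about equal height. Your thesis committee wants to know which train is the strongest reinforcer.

Notice that this mouse never waits, so those bars may simply show its maximum speed. Disable the lever for one second after each train ends, then compare presses again. Expect sixteen pulses to hold up, eight to sag, and four to approach the floor.

Laboratories get different results, so test waits around that value yourself. Three seconds can depress all pressing in mice, although rats can learn to bridge twenty. Try five to ten presses per reward too, remembering that steep requirements can abolish responding and that the support comes from frequency comparisons in rats.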